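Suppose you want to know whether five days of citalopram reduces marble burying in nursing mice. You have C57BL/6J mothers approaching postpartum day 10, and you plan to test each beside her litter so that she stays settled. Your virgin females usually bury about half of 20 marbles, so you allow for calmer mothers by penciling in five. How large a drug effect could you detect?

You could detect hardly any. With pups there, expect about one buried marble, and switching cages won't help. Test the mother alone, keeping her pups warm and out of earshot for a fixed time. First pilot untreated mothers both ways and subtract the means, which tells you how much room the drug has. Take your dose from mothers, too. Repeated low-dose citalopram can drive separated dams back near that floor while leaving virgins untouched. The evidence for this is narrow, so confirm that your own separated controls bury plenty.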